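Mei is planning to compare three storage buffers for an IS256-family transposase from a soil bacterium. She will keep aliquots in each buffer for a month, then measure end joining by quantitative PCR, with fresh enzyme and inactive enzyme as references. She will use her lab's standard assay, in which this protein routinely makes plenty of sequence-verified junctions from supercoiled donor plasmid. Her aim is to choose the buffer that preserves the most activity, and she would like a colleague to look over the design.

Mei can keep her design. The concern with this sort of assay comes from ISCth4 transposase, another IS256-family member, which joins ends detectably in vitro on linear donor but not on the same plasmid when supercoiled. With that enzyme, an uncut donor can make a good preparation seem inactive, and the donor should be cut before the reaction.

Mei's protein already makes ample, verified junctions from supercoiled DNA. There is no missing signal for cutting to restore, and family membership is no reason to override what her own assay shows. Changing the donor would add handling and make her numbers harder to compare with the lab's usual values.

She should use one donor preparation throughout, add equal amounts of protein, and match the final reaction buffer so that carryover from storage doesn't skew the comparison. The fresh enzyme will show that the assay is working on the day, and the inactive enzyme will define background. She should proceed with supercoiled donor and choose the buffer that retains the most joining relative to fresh protein.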